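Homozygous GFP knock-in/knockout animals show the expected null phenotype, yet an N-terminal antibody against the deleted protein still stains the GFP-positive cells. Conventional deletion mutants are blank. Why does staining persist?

Most likely, the knock-in allele still makes the N-terminal part of the protein, either fused to GFP or as a separate fragment. That would retain the epitope without the function, explaining the null phenotype. The blank deletion mutants support antibody specificity, provided the cells in question survive in them.

I'd check in this order:

1. Sequence from the 5′ untranslated region into GFP, since the targeting map may omit a short stretch of retained coding sequence. If that stretch includes the epitope, you probably have your answer. A fusion should appear above 27 kDa on a western with both antibodies, although the shift may be slight, whereas a separate fragment won't react with anti-GFP.
2. Exclude signal from GFP itself, which the deletion mutants don't control for. Use a far-red secondary, omit any anti-GFP, and stain an unrelated GFP line. If that line stains only when the primary is present, preabsorb the antibody with recombinant GFP.
3. Look for splicing around the cassette, especially if downstream exons remain. RT-PCR across the insertion, followed by sequencing, will reveal transcripts that could encode a shortened protein.

For routine confirmation of protein loss, use an antibody against the deleted or C-terminal region, with wild-type tissue alongside. Use it to validate the reporter in heterozygotes too, since an antibody that binds a fusion will overlap with GFP even in the wrong cells. If a fragment is present, compare heterozygotes from both lines to check that it has no dominant effect.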